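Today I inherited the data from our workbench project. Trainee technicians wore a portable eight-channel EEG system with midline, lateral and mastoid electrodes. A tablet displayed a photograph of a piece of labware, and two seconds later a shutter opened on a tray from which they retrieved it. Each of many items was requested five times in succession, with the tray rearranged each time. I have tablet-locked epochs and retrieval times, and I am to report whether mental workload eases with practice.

My first instinct is to take the late positive peak at Pz as workload. But although the search involves real trays, the cue is still a repeated object photograph. It may evoke a frontocentral negative slow wave that weakens with practice. Pz could miss that, or show a rising voltage that I would mistake for increasing workload.

I therefore need to identify the wave first. With averaged mastoids and a 200 ms pre-cue baseline, I'll merge all requests and compare Fz, Cz and Pz over 475–700 ms. Eight channels make a crude map, but I can see whether the activity is negative and anterior or positive and posterior.

If it is the former, I'll take each trainee's signed Cz mean and subtract request one from the average of the rest. Positive values will mean a reduced negativity. I'll quantify the N2 (200–250 ms) and N400 (350–450 ms) independently, since a late change resembling the N400 could just be familiarity.

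This reading is provisional, especially on portable equipment, so retrieval times must back any workload claim.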